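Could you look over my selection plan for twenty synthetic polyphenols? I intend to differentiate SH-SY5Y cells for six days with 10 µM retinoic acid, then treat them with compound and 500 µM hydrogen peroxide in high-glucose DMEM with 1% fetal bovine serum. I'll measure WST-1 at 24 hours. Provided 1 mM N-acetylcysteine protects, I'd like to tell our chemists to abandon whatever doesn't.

Hold that message until the negatives have been tried in Neurobasal. Your conditions miss carnosic acid, which clearly protects differentiated SH-SY5Y from the same peroxide dose in Neurobasal/B27. N-acetylcysteine succeeds in both media and gives no warning. Viability loss is about half as large in DMEM, which could leave too little to rescue, although masking by the medium is also possible.

1. The day before treatment, divide the cultures between your DMEM and serum-free Neurobasal-A with 0.4% antioxidant-free B27.
2. Bracket 500 µM with several peroxide doses for 24 hours, adding vehicle, polyphenol, N-acetylcysteine or 5 µM carnosic acid. Include vehicle-only, compound-only and cell-free wells.
3. Read WST-1 and LDH release. For each, divide the damage prevented by the damage from peroxide alone in that medium.
4. Compare the media at matched injury, with confidence intervals.

If carnosic acid still does better in Neurobasal, retest negatives there. If harsher injury brings out similar rescue in DMEM, stay with DMEM and raise the dose. Have your chemists keep every polyphenol that protects in either medium.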